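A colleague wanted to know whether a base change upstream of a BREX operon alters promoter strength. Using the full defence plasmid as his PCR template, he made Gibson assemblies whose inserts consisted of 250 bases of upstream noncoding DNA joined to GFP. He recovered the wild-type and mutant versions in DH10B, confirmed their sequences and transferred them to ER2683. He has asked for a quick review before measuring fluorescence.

Recovered clones are the ones their first host could grow with. When a plasmid expresses a complete defence system, an intolerant cloning strain may yield only inactivated copies, and the assembly should go directly into a host known to maintain it. These constructs contain just the promoter region and GFP. They encode no defence proteins, so there is no defence activity to select against. DH10B was a sensible choice, and nothing needs rebuilding. He should go ahead and compare background-corrected fluorescence per unit of cell density in replicate cultures.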